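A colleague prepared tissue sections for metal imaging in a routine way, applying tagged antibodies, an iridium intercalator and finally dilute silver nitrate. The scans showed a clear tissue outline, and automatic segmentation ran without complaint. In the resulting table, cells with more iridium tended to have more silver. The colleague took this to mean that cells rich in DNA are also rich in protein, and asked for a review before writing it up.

The interpretation should wait, because these stains can precipitate together even at 10 µM silver nitrate. The resulting flakes raise both signals, which can produce this correlation, and some may have been segmented as nuclei. A clear outline offers no reassurance, since silver continues to stain cells when flakes form.

Overlay the two channels and inspect the cells driving the trend. If histone H3 was included, compare its image and per-cell means with those of iridium. Shared silver-iridium specks without H3 point to precipitate. Removing silver from the analysis would leave their iridium in the data.

The dependable remedy is to stain fresh sections with the silver step omitted. For an outline, choose well-stained cytoplasmic, membrane and matrix channels that jointly cover the tissue. Map each linearly so that its 0.5th percentile becomes zero and its 99.5th becomes one, clip anything outside that range, and take their mean. Segment using this image and the nuclear channel.

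The size of the artifact has not been established, so there is no standard correction to apply to the existing table.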